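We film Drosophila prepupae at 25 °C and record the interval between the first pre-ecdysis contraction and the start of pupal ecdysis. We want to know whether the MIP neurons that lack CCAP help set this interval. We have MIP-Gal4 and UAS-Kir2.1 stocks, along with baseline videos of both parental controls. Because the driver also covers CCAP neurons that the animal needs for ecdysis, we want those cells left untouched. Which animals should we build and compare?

Build animals carrying MIP-Gal4, UAS-Kir2.1 and either Pburs-Gal80 or Burs-Gal80. This choice follows from how the interval comes about.

A neuron makes Kir2.1 whenever it has more Gal4 than its Gal80 can block. Separate transgenes set those two amounts, so a Gal80 named for a cell's peptide need not be sufficient there. CCAP-Gal80, the natural first pick, leaves MIP-Gal4 partly active in the CCAP neurons of abdominal neuromeres 1–4. Those are the cells that start ecdysis, and silencing them stretches a wait of roughly ten minutes to an hour or more, or prevents the switch.

Your interval would therefore combine the effect of silencing the targets with any delay from partly silencing these cells. An acceleration could shrink or disappear. The same cells express both bursicon subunits, and Gal80 lines made from those genes do suppress MIP-Gal4 in them.

1. List the markers of the cells to be spared in each segment. Give priority to neuromeres 1–4, where they express CCAP, MIP, allatostatin CC, Burs and Pburs.
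2. Consider Gal80 lines for these markers, starting with the two bursicon lines. Pburs has the narrower pattern.
3. Expect the CCAP/MIP cells in neuromeres 8–9 to stay silenced, since they are mapped as lacking bursicon. Adding CCAP-Gal80 may protect them, but that combination is untested and needs validation.
4. Combine each candidate with MIP-Gal4 and UAS-mCD8-GFP. At pupal ecdysis, stain for GFP and CCAP in every relevant segment. Protected cells should show CCAP alone, and targets should keep GFP.
5. Time the interval with each Gal80, without Gal80, and in parental controls. Use the staining to judge whether differences reflect leakage or coverage.

The ranking rests on qualitative staining in wandering larvae, and the predicted delay has not been measured, so step 4 is your check that the choice holds.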